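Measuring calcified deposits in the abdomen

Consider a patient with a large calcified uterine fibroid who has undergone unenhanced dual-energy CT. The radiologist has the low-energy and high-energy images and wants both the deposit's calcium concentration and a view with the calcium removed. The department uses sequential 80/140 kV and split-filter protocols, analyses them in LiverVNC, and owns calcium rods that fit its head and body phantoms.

Most people would measure calcium's ratio in the body phantom and simply type it in. That counts size twice, because LiverVNC adds its own iodine-based adjustment. The consequence depends on the protocol. Sequential ratios can increase with diameter, so overshooting leaves visible calcium and understates concentration by around a fifth. Split-filter ratios can decrease towards one, so overshooting may drive pixels to either HU limit. These trends are not proven for every scanner. Find yours by fitting low-energy against high-energy HU in both phantoms, then calibrate using the body slope with iodine beam-hardening correction off.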